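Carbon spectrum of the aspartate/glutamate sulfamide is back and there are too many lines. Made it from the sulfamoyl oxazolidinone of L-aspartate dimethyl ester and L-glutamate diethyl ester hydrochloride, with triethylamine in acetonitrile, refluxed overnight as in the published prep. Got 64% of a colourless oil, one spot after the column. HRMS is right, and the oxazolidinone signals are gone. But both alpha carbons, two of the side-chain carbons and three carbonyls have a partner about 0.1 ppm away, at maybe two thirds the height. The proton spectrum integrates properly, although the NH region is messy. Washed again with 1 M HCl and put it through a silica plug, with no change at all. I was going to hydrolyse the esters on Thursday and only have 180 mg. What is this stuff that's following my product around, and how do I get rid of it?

It is most likely a diastereomer of your product. Overnight reflux with triethylamine can epimerise the alpha centres even under published conditions, probably by reversible deprotonation. A roughly 60:40 mixture would double those carbons while sharing the mass and surviving your cleanup. Rotamers are much less likely for an NH sulfamide.

Hold the hydrolysis until you have checked:

1. Run LC-MS with a shallow gradient. Two peaks of the same mass support diastereomers. If you see one, try a chiral column.
2. If that is inconclusive, run the NMR in DMSO-d6 at 25 and 80 °C. Rotamer signals should broaden or merge, whereas diastereomers stay doubled.
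3. To assign the peaks, make a little from D-glutamate by the route below. Either epimer will match that product in an achiral NMR or LC experiment.

To rescue the batch, use preparative HPLC or SFC on the esters, since the free acids will be harder to separate. Expect at most about 100 mg of the major isomer, and check its enantiopurity, because both centres may have suffered.

For a remake, avoid combining heat with base. Heat the aspartate ester hydrochloride in acetonitrile with 3.3 equivalents of sulfuryl chloride and no base (60 °C to reflux, 24 hours, gas trap). Evaporate, extract with ether and concentrate. Combine this sulfamoyl chloride with 1.1 equivalents of the glutamate salt in dichloromethane on ice, add about 2.1 equivalents of triethylamine last, and stir for 30 minutes at room temperature. Check the crude isomer ratio.

If you must use the oxazolidinone, use freshly free-based glutamate ester with about 1 equivalent of triethylamine at 50 to 60 °C, and follow the ratio. Hydrolyse with LiOH on ice, trying 10 mg first, as that step can epimerise too.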